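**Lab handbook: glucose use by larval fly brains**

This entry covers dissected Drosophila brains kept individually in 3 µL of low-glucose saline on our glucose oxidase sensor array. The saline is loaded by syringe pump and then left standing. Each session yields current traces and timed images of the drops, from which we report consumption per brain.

1. Calibrate before and after each session. The array detects hydrogen peroxide made by its enzyme, and peroxide also damages that enzyme.

2. Give every drop an enzyme-free electrode, and run brain-free blanks. Standing liquid can store peroxide, inflating apparent glucose and shrinking apparent consumption.

3. Let these controls decide the analysis, because interference varies between setups. With minor enzyme-free current and accurate evaporation-adjusted blanks, convert directly. With sizable peroxide current, continue below.

4. Record peroxide-only saline after stopping the pump. Its decay gives kP, which tells you which exponent represents clearance.

5. Multiply background-subtracted current by present volume over starting volume, V/V0, since drying concentrates the drop.

6. Fit several hours of data to a·exp(−kP·t) + c·exp(−kt). Glucose feeds the peroxide pool, so its depletion appears as k. Short records blur the two terms.

7. Subtract the thin enzyme layer's share, roughly slope/(Faraday's constant × V0), from k. Multiply the remainder by the starting glucose amount to obtain initial consumption.

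8. Assay leftover saline for glucose. The calculation assumes uniform mixing and first-order uptake, and it is unvalidated for brains.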